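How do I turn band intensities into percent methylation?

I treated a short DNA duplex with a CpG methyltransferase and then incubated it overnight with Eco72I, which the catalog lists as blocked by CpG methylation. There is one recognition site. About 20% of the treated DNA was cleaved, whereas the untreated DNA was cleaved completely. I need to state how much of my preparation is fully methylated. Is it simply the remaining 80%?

Treat 80% as the upper limit. The true figure could be nearer 60%, because a methyl group on just one strand only partly protects the site, even beside the cleaved bond. With 1.8 units of Eco72I per pmol for 16 hours at 37 °C, expect very roughly half of hemimethylated DNA to be cut, whichever strand is methylated. The rest sits in your intact band.

That half is loosely established, and neither the catalog label nor a unit calculation will give your value. Measure it:

1. Anneal synthetic versions of your duplex with neither strand, the top only, the bottom only and both strands methylated.
2. Digest them alongside your sample, using conditions that finish the unmethylated control and spare the fully methylated one.
3. Call the fraction of hemimethylated DNA cut h.

Your cut fraction is approximately C = N + hH, where N is the unmethylated fraction and H is the hemimethylated fraction. Incomplete methylation therefore lies between C and C/h. If h is 0.5, report about 60% to 80% fully methylated.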